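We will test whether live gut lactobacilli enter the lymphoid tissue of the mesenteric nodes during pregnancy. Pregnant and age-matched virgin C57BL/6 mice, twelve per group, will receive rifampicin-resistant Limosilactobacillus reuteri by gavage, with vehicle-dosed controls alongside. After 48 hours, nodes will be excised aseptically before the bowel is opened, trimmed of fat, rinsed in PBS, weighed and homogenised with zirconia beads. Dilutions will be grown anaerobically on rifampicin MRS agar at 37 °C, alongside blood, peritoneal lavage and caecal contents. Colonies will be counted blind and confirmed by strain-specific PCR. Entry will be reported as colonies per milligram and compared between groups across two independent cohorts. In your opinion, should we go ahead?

A colony on these plates will show that a live bacterium was somewhere in the piece of tissue you homogenised. Rifampicin selection, strain-specific PCR and vehicle controls make confusion with resident lactobacilli unlikely. Removing the nodes before opening the bowel limits spillage, while lavage and blood cultures should expose substantial peritoneal or bloodborne contamination. Caecal counts will show whether pregnancy simply changes how much of the dose remains in the gut.

What those controls cannot establish is where in the specimen the bacteria were. A trimmed node still includes its capsule, remnants of fat and afferent lymphatics, and the sinuses through which lymph drains. Bacteria arriving from the gut could remain in those vessels or be held in the subcapsular sinus without ever reaching the cortex or paracortex. Rinsing will not remove them, and blood and lavage could both be sterile. Homogenisation then erases the distinction. If pregnancy increased lymphatic delivery but no bacteria entered the lymphoid tissue itself, you could obtain exactly the increase you hope to see.

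Node weight could also change in pregnancy and shift colonies per milligram, but you will have the weights and total counts to recognise that. Location is the one thing you could not recover afterwards.

I would go ahead with one addition. Reserve part of each node chain for serial sections, locate the bacteria with a strain-specific probe or label, and counterstain the capsule and lymphatic lining so that bacteria within lymphoid tissue can be scored separately. Culture would then supply evidence of viability and imaging evidence of position, although sparse bacteria could be missed in sections. I am confident that culture alone risks overstating entry, and that without localisation it supports only the recovery of live bacteria associated with the nodes.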